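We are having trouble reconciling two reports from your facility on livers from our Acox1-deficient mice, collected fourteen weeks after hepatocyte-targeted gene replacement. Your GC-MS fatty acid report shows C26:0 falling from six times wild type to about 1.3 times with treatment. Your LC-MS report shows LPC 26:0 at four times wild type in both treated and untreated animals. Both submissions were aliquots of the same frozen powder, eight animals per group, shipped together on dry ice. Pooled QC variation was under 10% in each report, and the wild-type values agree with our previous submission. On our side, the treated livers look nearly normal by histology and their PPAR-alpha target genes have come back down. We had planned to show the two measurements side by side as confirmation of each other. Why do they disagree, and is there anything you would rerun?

Both results are probably right, because they measure different pools. GC-MS after hydrolysis measures total C26:0, including the hepatocyte storage lipids that your treatment should clear. LPC 26:0 is a small fraction of that total, with its own sources and turnover. In mice with a peroxisome biogenesis defect, it can stay at untreated levels in liver and plasma for months after liver correction, while total hepatic C26:0, histology and gene expression recover. Acox1 deficiency may behave similarly. Your shared powder, QCs and wild-type values argue against handling or batch problems.

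Why it persists is uncertain, but I would consider these explanations:

1. Phospholipid synthesis, remodeling and slow clearance maintain the pool even in corrected hepatocytes.
2. The LPC comes from uncorrected cells, either through plasma and retained blood or from Kupffer and endothelial cells. If you need the source, measure it in plasma or blood spots, then compare perfused and unperfused liver. If it persists after perfusion, compare isolated hepatocytes with nonparenchymal cells.
3. Less likely, a coeluting compound is inflating the LPC signal, which pooled QCs would not reveal. Positive-mode phosphocholine transitions are less specific than a negative-mode transition to the C26:0 fatty acid fragment.

I would review the existing chromatograms, blanks and sample map. Only if they raise doubts would I rerun the LPC assay, on three or four samples per group, using that transition and a labeled internal standard. Measuring C26:0-containing phosphatidylcholines, triglycerides and cholesteryl esters would show which pools responded. I would not repeat the GC-MS.

Show both as separate findings: total hepatic C26:0 is nearly corrected, while LPC 26:0 remains elevated at fourteen weeks. Base efficacy on total C26:0, histology and gene expression. Unchanged LPC alone does not mean liver correction failed, though it may not be harmless.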